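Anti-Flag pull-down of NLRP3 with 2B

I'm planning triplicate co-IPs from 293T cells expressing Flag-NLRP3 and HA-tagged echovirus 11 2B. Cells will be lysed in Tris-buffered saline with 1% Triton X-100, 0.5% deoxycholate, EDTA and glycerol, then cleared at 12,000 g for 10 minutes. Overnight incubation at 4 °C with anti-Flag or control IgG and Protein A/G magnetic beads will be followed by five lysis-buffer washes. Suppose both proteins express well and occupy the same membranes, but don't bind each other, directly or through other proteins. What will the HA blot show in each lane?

For 2B to come down without binding NLRP3, something else must hold the two together. The obvious candidate is a surviving piece of membrane, since 2B is membrane-embedded and a 12,000 g spin would not remove small vesicles.

However, 1% Triton X-100 with 0.5% deoxycholate is far above the concentration needed to form micelles, and at ordinary ratios of buffer to cells it dissolves ER and Golgi membranes effectively. Deoxycholate also disrupts many of the lipid domains that resist cold Triton alone. Any remaining fragment would have to withstand a night in that detergent and five further washes. Proteins that merely shared a membrane should end up separated, with 2B in micelles that are washed away.

The HA blot should therefore show a clear 2B band in the input, at roughly 12 kDa with a single tag, and no band, or only similar faint background, in the anti-Flag and control IgG lanes. That pattern should hold in all three replicates, even with efficient recovery of Flag-NLRP3.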